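Dear colleague,

Anyone screening solute binding proteins would assume that a purified sample starts empty. Yet its true ligand may fail to raise its melting temperature, probably because ligand from the host is already aboard. Thorough stripping can uncover the response.

Cell biologists trust their untreated wells in the same way, although platelet lysate in the medium can activate interferon signalling by itself, through some unidentified ingredient. In each case the supposed zero may already be a dose. Now to your project.

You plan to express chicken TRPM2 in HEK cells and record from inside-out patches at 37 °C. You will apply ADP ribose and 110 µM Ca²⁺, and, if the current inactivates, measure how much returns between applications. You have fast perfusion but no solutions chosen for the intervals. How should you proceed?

Your intervals must provide a true zero, and how low that is depends on how tightly the receiver binds. Your channel may resemble the preloaded protein, and your bath the active medium. Ordinary 1 mM EGTA leaves about 1 nM Ca²⁺, which probably traps human TRPM2 and makes inactivation look permanent. Zebrafish channels escape, so for chicken this remains a suspicion.

Give one patch equal washes in EGTA and then in 10 mM CDTA, both without Mg²⁺ or ADP ribose, testing briefly after each. CDTA reaches low picomolar Ca²⁺ and partly revives human channels. If yours recover fully in EGTA, stay with it. If they return only after CDTA, use that for your measurements.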